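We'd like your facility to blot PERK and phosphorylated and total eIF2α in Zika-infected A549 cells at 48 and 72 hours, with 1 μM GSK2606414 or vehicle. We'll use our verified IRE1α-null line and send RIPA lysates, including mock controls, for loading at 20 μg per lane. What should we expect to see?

Your panel follows only the inhibitor's intended pathway, so a change in an adjoining one could pass unseen and distort the interpretation. Fucoidan poses that problem in macrophages, where it blocks an uptake receptor yet can also, inexplicably, increase particle uptake.

In ordinary infected A549 cells, your drug partly reduces IRE1α phosphorylation at both your times, though not at 24 hours, and adjusting the dose doesn't disentangle the two. We would normally add phosphorylated and total IRE1α throughout. That complication needs IRE1α to be present, however, and your line has none.

We'll therefore run the panel as requested. Wherever infection produces PERK's slower-migrating band, expect the drug to remove it. Phospho-eIF2α falls by roughly two-thirds in parental cells, probably because other kinases maintain the rest, and your line may differ. Judge inhibition from the PERK band itself.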